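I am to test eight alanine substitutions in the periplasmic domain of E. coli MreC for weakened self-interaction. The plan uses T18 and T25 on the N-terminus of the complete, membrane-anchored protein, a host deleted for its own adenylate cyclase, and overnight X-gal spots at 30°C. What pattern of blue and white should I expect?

Background cyclic AMP is the obvious worry, but the host has no cyclase of its own to make it.

I am less comfortable about judging binding by an amplified, downstream response. Such a response can be at its maximum with only a little of the activity that feeds it. I am reminded of Mycobacterium marinum, where restoring deleted genes can bring back roughly normal growth in amoebae while one product, EsxA, remains invisible on a blot. Growth probably needs very little, so it says little about how much is there.

My blue color could be as easily satisfied. Full-length MreC fusions can remain strongly positive when self-interaction is impaired, although nobody has established whether confinement in the membrane or bridging by other proteins is responsible. So I may well get eight blue spots, and would be tempted to dismiss residues that matter.

I will make the main comparison with the periplasmic domain alone, deliberately left in the cytoplasm. That means residues 33–367, N-terminal tags, no signal peptide, and each alanine in both fusions. I cannot predict which mutants will fade, but this version gives defects a chance to show. I will first confirm that wild type is strongly blue against empty vectors, then blot any pale mutants. Those with intact protein go down as weakened, however blue their full-length counterparts are.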